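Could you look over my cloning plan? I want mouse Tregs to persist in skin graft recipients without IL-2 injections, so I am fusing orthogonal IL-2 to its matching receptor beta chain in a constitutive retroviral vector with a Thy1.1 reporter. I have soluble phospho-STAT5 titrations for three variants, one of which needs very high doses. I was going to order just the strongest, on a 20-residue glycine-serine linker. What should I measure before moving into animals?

Soluble titrations can rank receptor fusions backwards. Your strongest variant could leave Tregs near the starved baseline while your weakest sustains them. The evidence is narrow and identifies no ideal affinity, so order all three.

1. Put each on glycine-serine and CD25-derived linkers, since the best linker depends on the ligand. Try 15–26 residues for a modeled gap near 41 Å.
2. Withdraw IL-2 and stain phospho-STAT5 at 15–18 hours after transduction and around day three. Include starved and fed controls, and check Thy1.1-negative neighbors for activation.
3. Rank by the Thy1.1-positive fraction on withdrawal day five divided by that on day one, backed by Bcl-2 and dye dilution. One positive stain can flatter a failing construct.
4. Investigate failures before raising affinity. Fading signal with Socs2 and Cish induction suggests feedback. Flat signal without induction, despite transgene RNA, suggests an upstream block, so compare surface and total fusion.
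5. Confirm responses to native IL-2 and other gamma-chain cytokines. Restrict expression to Tregs, perhaps by Foxp3 knock-in, because the fusion can make autoreactive conventional cells more damaging.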